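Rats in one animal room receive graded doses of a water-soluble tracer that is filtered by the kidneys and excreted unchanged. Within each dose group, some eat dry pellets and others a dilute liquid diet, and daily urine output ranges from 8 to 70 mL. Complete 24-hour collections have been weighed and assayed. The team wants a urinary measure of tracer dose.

An excreted amount A dissolved in volume V gives concentration C = A/V, so log C = log A − log V.

When rats eat and drink alike, V varies modestly, and multiplying by its imperfect measurement can add more scatter than it removes. Here, however, V spans nearly ninefold within dose groups, far beyond weighing error. Since the filtered tracer's daily excretion depends little on water output, that spread passes directly into C.

Multiplication cancels it. Calculate A = C × V for each rat and fit amount against dose as usual.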